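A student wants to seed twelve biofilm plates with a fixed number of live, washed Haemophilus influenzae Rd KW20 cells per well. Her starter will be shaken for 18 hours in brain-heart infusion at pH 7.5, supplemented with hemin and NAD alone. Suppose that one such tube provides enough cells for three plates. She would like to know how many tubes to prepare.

Must she grow four tubes?

No. Starting at pH 9.0 gives approximately four times the viable yield, so one tube would cover about twelve plates.

Why does the yield rise?

The strain acidifies its broth, and the favored account is that added base limits death from acid, ahead of the alternatives of postponed or prolonged growth.

What should she prepare?

She should titrate broth to pH 9.0 with NaOH, add fresh supplements, and grow two tubes for a margin, verifying the seeding dose by plating because absorbance includes dead cells.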